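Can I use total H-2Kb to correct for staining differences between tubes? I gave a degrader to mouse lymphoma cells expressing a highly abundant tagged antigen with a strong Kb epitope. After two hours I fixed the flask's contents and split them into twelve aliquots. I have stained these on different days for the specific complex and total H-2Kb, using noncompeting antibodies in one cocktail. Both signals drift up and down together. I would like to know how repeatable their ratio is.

Yes, subtract each channel's background, calculate the ratio for each tube, and report its standard deviation divided by its mean. Normalizing causes trouble when you compare degrader with vehicle. Peptide supply can limit surface class I, so destroying an abundant antigen can raise total H-2Kb, and dividing by it hides some induction. All your aliquots, however, came from one fixed culture. Whatever the degrader did is identical in every tube, so peptide supply cannot explain differences between them. Your ratio is a reasonable way to remove technical variation shared by both stains.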